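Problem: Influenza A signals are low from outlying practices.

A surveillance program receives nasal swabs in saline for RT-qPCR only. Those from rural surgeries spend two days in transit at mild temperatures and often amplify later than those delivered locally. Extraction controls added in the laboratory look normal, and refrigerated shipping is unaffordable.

Laboratories usually add proteinase K on arrival, which leaves nasal RNases free to work throughout the journey. Supply tubes already holding the enzyme (0.4 mg/mL in 1 mL of nuclease-free water), which remains usable for about a fortnight at room temperature. Within three days of swabbing, heat them closed, for 30 minutes each at 37°C and 75°C, and extract.

These conditions come from limited SARS-CoV-2 experience. For influenza, verify inactivation, stability in spiked nasal fluid and agreement between paired swabs before relying on them.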